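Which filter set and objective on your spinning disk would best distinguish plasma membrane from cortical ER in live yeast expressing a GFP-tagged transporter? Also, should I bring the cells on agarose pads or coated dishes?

I'm an AI, so I don't have a spinning disk, and you'll need to confirm the installed optics with your facility. I'd ask for a 100x oil plan apochromat of NA 1.4 or higher, with 488 nm excitation and an emission filter around 525/50. A 60x or 63x of similar NA also works if the pixels are about 65 to 90 nm at the sample.

No standard combination will resolve the two membranes, because cortical ER lies only about 30 nm from the plasma membrane. You distinguish them by pattern. In a mid-cell section, ER gives a broken peripheral line plus a ring around the nucleus, while plasma membrane gives a more continuous outline with no nuclear ring. Bring a strain coexpressing an ER marker such as Sec63-mCherry or ER-targeted mCherry-HDEL, imaged sequentially at 561 nm with a filter around 610/60. GFP continuing through gaps in the red signal is good evidence of plasma membrane localization. If it stays ambiguous, try Airyscan or SIM, or a tether mutant in which cortical ER pulls away from the surface.

I'd use agarose pads for a short session, made with 2% agarose in your growth medium under a No. 1.5 coverslip. Bring log-phase liquid cultures and mount them at the microscope, using each pad within about 20 minutes, since starvation can trigger transporter internalization. Glass-bottom dishes coated with 1 mg/mL concanavalin A are better for time courses or medium changes. Use synthetic medium because YPD fluoresces, with extra adenine for ade2 strains.

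Start with 100 to 300 ms exposures at low laser power and 0.25 µm z steps. Include untagged cells for background and, if you can, Pma1-GFP as a plasma membrane reference. Overexpression often backs transporters up in the ER, so score dim cells as well as bright ones.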